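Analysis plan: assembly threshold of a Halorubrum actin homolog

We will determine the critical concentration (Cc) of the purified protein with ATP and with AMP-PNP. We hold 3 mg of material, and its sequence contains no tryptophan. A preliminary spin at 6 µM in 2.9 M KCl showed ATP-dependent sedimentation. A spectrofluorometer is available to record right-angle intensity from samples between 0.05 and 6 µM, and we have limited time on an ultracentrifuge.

A quick titration in salt buffer alone could wrongly conclude that this protein does not polymerize below 6 µM. Sedimentable haloarchaeal actin can remain invisible to scattering even after hours. We will therefore establish whether detection requires a crowding agent before interpreting any titration.

**Material.** Protein will be quantified by BCA because it lacks tryptophan. The working buffer will be nucleotide-free and contain 2.9 M KCl, 5 mM MgCl₂, 10 mM HEPES at pH 7, 0.2 mM EGTA and 0.5 mM TCEP.

**Reference estimate.** Dilutions without crowder will receive 2.5 mM Mg-nucleotide, stand for three hours at 37 °C, and be centrifuged for 30 minutes at about 436,000 × g. Cc will be the x-intercept of pelleted versus total protein, since inactive material can prevent a supernatant plateau.

**Deciding pilot.** We will compare 6 µM protein in 0% and 17.6% PEG 8000 after adding 3 mM MgATP, each with ADP and protein-free controls. A condition passes if ATP gives a clear signal, ADP remains near background and no KCl crystals form. Final salt will be recorded. PEG will be adjusted if neither condition passes and omitted if plain buffer passes.

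**Endpoints.** For each nucleotide, tubes bracketing the reference Cc, with several below it, will be incubated for three hours at 37 °C and read at 90° and 315 nm. A subset will be read again later. The PEG level and timing derive from a single protein, so we will extend incubation if intensity is still climbing.

**Estimation.** After subtracting blanks of matching PEG content, we will fit I = b + m·max(0, C − Cc), with total protein C, baseline b and slope m.

**Reporting.** Scattering and pelleting estimates will appear together as apparent values. We expect them to be similar, although crowding may move the threshold. We will draw no conclusions about cellular turnover, because PEG can stabilize bundles.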